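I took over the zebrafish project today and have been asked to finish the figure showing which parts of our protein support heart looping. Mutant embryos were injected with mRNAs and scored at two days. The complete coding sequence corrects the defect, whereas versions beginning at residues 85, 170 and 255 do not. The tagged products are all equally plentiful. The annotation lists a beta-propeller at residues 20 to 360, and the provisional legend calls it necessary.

All three start sites fall inside the propeller. That means these embryos have only ever received an intact propeller or an incomplete one, and I have no idea what the protein does with none. Leftover blades could fold badly or drag the protein to the wrong place, and the blot would look the same. I cannot count the constructs as three confirmations when they share that weakness.

It feels odd to cut more from a dead protein, but that is what might revive it. My priority is to start the protein just past the propeller, at about 362, 370 and 380. I will add the propeller alone for comparison.

I will score looping against uninjected mutants, using enough embryos to see modest rescue, and graph each construct as a percentage of full-length rescue by start position. Odd localization will not be a reason to drop one. Anything that works gets repeated with another clone and clutch.

If looping returns, the propeller is dispensable for looping, though perhaps not later in life. If it does not, I want evidence that the remainder folds. Meanwhile, I am taking "necessary" out of the legend.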